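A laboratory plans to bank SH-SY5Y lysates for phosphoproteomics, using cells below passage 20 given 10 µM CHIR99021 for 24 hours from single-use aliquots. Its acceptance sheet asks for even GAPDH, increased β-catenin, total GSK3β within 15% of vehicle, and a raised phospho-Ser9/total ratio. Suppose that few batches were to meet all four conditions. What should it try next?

Before changing the treatment, notice that the sheet uses something the treatment acts upon as a fixed point. A control that varies with the condition being tested rejects valid samples and distorts whatever is divided by it. Screens of viral entry suffer this when a supposedly universal control envelope fails in certain cell lines, probably because its particular route is blocked. Lines that admit other envelopes are then thrown away.

Total GSK3β is the equivalent control here. The 15% rule could discard properly treated batches, while a shrinking denominator could suggest a gain in phosphorylated protein.

The next thing to try is rescoring the blots, because this CHIR99021 exposure reduces GSK3β protein in addition to blocking it. Remove both GSK3β conditions, and express each band relative to GAPDH and then to matched vehicle. Accept comparable loading with a β-catenin rise beyond vehicle variation. If all bands weaken together, investigate loading, transfer or degradation. Finally, verify that the revised rule passes batches confirmed by AXIN2 induction and fails vehicle-only comparisons.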